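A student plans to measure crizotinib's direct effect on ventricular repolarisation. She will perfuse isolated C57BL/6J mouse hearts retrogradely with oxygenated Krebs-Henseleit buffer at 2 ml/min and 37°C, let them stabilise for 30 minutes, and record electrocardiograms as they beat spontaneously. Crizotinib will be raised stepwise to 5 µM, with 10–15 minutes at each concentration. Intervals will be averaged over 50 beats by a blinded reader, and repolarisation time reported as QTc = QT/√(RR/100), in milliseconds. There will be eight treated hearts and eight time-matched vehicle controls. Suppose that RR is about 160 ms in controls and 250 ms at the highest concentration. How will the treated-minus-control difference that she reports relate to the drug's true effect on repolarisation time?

If I imagine her reporting the wrong answer despite stable controls, I look for something that only treated hearts experience. They slow markedly, so the correction formula acts differently on them, and neither vehicle controls nor blinding can reveal whether it is valid.

The formula assumes that QT grows with the square root of RR. Mouse ventricular repolarisation, however, is brief, dominated by rapidly activating potassium currents, and only weakly dependent on rate over this range. An isolated heart also lacks the autonomic changes that can link rate and QT in a living animal.

How much does that matter? She divides control QT by √1.6, or 1.26, and treated QT by √2.5, or 1.58. If I take an illustrative QT of 60 ms, unchanged by drug, she gets 47 and 38 ms, an apparent 20% shortening. Treated QT must rise by 25%, to 75 ms, just to show no difference. Slowing alone would have to supply that whole 15 ms for the correction to be fair, and I would expect roughly a few milliseconds. Deterioration during perfusion worries me less, since the time-matched controls share it.

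I therefore expect her difference to be biased downward, by roughly 10 ms in this example. Real prolongation will be understated, hidden or even reported as shortening. She should compare both groups paced at the same cycle length, perhaps 140 ms if capture holds, measuring QT or action potential duration. Otherwise, she should report raw QT and RR against a relationship measured in drug-free hearts slowed over the same range.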